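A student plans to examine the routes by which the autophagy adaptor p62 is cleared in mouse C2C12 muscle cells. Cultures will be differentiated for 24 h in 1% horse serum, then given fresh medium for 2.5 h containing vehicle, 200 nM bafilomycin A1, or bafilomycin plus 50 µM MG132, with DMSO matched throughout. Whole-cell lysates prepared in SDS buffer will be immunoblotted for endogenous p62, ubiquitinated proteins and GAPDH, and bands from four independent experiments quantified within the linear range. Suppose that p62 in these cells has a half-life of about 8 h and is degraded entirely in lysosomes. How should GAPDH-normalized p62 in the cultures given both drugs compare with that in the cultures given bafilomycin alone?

Bafilomycin A1 inhibits the vacuolar proton pump, preventing lysosomal acidification and degradation, whereas MG132 inhibits the proteasome. Once a protein's only disposal route is blocked, it accumulates at its rate of synthesis, and blocking a route it does not use spares nothing further. SDS lysis recovers both soluble and aggregated p62, so movement into aggregates should not appreciably alter the measured total.

An 8 h half-life corresponds to a turnover of about 9% of the pool per hour. Starting near steady state, a complete lysosomal block for 2.5 h would therefore raise p62 to roughly 1.2 times the vehicle level.

Proteasome inhibition can also induce p62 transcription, which might mimic a proteasomal contribution to clearance. Here, however, there is little time for that to affect the protein. The stress response must develop and new mRNA must accumulate before translation adds to a large existing pool. Even a doubling of synthesis throughout the final hour would add only roughly 7% to the bafilomycin value, which is within ordinary blot variation. Induction would matter much more in an overnight treatment.

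**GAPDH-normalized p62 should therefore be about the same with both drugs as with bafilomycin alone**, with each modestly above vehicle. Ubiquitinated proteins should rise clearly when MG132 is included, confirming that the inhibitor worked even though it caused little or no additional p62 accumulation.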